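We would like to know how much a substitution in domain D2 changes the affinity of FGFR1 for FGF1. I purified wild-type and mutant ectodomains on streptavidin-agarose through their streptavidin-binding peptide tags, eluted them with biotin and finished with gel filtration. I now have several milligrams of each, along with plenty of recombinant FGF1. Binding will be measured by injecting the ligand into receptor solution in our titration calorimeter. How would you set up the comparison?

Go ahead with FGF1 and an ordinary calorimetric titration. This ligand can mislead when it is incubated with receptor still attached to streptavidin-agarose, because it can bind the resin and be counted as receptor-bound. For that assay I would start with FGF2. Your resin was left behind during purification, however, and the FGF1 never meets it.

Dialyze the ligand and both ectodomains against the same batch of buffer, remove any aggregates and measure the concentrations afterward. For a pilot, put about 10 µM receptor in the cell and roughly ten times that concentration of FGF1 in the syringe. Keep the temperature and injection schedule identical for the two proteins.

Titrate FGF1 into buffer alone to measure the heat of dilution, subtract it, and fit the corrected heats for stoichiometry, enthalpy and dissociation constant. If the mutant does not approach saturation, raise the concentrations as solubility permits. Repeat with independent preparations and report the mutant dissociation constant divided by the wild-type value. A ratio reliably above one means weaker binding.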